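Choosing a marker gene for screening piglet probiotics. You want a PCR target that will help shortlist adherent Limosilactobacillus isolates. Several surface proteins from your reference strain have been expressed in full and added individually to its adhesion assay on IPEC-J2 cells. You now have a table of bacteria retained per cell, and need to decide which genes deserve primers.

Do not rank genes by inhibition yet. A complete adhesin may link bacteria to the pig cells, sometimes multiplying retention by ten or more, so your best candidate could come last. Check every protein for binding to intact bacteria. Trim those that bind until bacterial staining disappears but IPEC-J2 staining persists. Repeat the assay with each trimmed version, its complete parent and an irrelevant control. Shortlist genes using inhibition by proteins that bind only the host. Increased retention alone does not qualify a gene, and deletion with complementation should confirm your choice where practical.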